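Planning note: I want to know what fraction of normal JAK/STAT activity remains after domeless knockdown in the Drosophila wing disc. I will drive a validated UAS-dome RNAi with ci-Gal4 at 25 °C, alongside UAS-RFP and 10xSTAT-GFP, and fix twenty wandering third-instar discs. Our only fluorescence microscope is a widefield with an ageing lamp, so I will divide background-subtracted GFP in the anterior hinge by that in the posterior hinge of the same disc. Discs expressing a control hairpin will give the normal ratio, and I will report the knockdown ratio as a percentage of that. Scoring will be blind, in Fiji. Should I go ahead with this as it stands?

The calculation gives the fraction of activity remaining only if the posterior hinge is equally bright in knockdown and control discs. Dividing within a disc removes lamp drift and much of the variation in fixation, while the control hairpin accounts for the normal anterior–posterior asymmetry and for Gal4 and hairpin expression. RFP marks the boundary, and blind scoring protects the choice of regions. GFP perdurance is a minor concern because ci-Gal4 acts for days before fixation.

The posterior compartment expresses no hairpin, but it can still respond to the knockdown. Unpaired ligands are secreted, and Domeless binds and internalises them. Removing anterior receptor could therefore leave more ligand available to posterior cells, especially near the boundary. JAK/STAT signalling also supports hinge growth, so anterior knockdown can alter the size and folding of the tissue, with growth adjustments next door. On a widefield microscope, altered folding changes how much fluorescence is collected even at constant activity per cell.

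The control hairpin reproduces none of these effects. If, for illustration, anterior signal fell to 30% of normal while posterior signal rose by half, the reported figure would be 20%. A fall in posterior signal would bias it the other way. The size of any such shift is unknown, and the ratios alone cannot reveal it.

The ageing lamp does not prevent a direct check, because slow drift matters little between images taken minutes apart. Control and knockdown discs can be fixed in parallel, mounted on the same slide and imaged alternately at fixed exposure once the lamp is warm.

As it stands, the plan risks attributing a change in the reference to the anterior cells. It should proceed with this interleaved imaging, comparing posterior intensity between genotypes well away from the boundary. If that intensity is stable, the planned ratio can be used. If it shifts, knockdown anterior signal should be reported directly as a percentage of control anterior signal.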